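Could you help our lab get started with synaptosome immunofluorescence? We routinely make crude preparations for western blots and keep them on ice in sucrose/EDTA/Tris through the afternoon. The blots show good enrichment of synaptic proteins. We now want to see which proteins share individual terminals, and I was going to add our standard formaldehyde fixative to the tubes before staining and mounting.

Change the fixative first. Formaldehyde sticks suspended synaptosomes together despite cold, short exposure or glycine, making proteins in different terminals appear to share one. Ethylene glycol bis(succinimidyl succinate), called EGS, can be quenched permanently and adds no visible clumps.

Drop the afternoon wait and any unnecessary pelleting too. Both promote aggregation, which your buffer only partly prevents and dilution won't undo.

1. Take up the final pellet in ice-cold PBS, since Tris consumes EGS, and pass it once through a 27-gauge needle.
2. Dilute fresh 100 mM EGS in dry DMSO 1:40 into the sample and wait 10 minutes.
3. Add glycine, pH 7.0, to 50 mM and hold at 4°C for 30 minutes.
4. Let a dilute suspension sit on polylysine coverslips for an hour. Opposite charges provide the attachment.
5. Rinse twice, permeabilize for 10 minutes with 0.05% Triton X-100, block and stain.

Support for this is qualitative, so validate your antibodies and compare dispersion with unfixed material. Before interpreting colocalization, stain VGLUT1 and VGAT. They seldom share terminals, so frequent overlap suggests aggregates.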